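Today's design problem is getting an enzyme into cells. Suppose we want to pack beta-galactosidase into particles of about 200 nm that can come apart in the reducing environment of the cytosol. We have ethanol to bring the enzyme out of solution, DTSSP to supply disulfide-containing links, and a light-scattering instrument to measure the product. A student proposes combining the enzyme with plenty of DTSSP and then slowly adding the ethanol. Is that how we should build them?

The proposal appeals to a familiar picture, in which a crosslinker freezes each particle before it can grow. Yet a desolvated protein can do the opposite, giving bigger particles the more DTSSP is there when the ethanol arrives. The reagent might join proteins as they cluster, or it might preserve large particles that would otherwise fall apart on resuspension. For our enzyme, we have to measure which way the size goes.

So picture three vials, each holding 1.2 mL of enzyme at 3.2 mg/mL in DPBS. The first has no DTSSP, the second has a little, and the third has a lot. Each is stirred at 600 rpm at room temperature while 4.8 mL of absolute ethanol drips in at 1 mL/min.

Follow the first vial, because it is our first candidate for small particles. We centrifuge it at 15,000 × g for 15 minutes at room temperature and sonicate the pellet into 1 mL of DPBS. Now, with the particles already formed, we bring DTSSP to 5 mM and stir for an hour at 4 °C. Notice that we still get our reducible links. We stop the reaction with 30 mM Tris-HCl at pH 7.4 for 15 minutes, centrifuge at 20,000 × g for 30 minutes at 4 °C, and sonicate into another 1 mL of DPBS.

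The other two vials are quenched, collected and sonicated to match. For all three, we record the diameter and the fraction of protein recovered, and since this is an enzyme, we assay activity too.

What do we do with the answers? Should the first batch dissolve away, we try the smallest early dose that holds it together. Should extra DTSSP leave size alone or reduce it, we explore pH or enzyme concentration. And should the first batch be the smallest, with enough active enzyme recovered, we take it forward to the cells.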